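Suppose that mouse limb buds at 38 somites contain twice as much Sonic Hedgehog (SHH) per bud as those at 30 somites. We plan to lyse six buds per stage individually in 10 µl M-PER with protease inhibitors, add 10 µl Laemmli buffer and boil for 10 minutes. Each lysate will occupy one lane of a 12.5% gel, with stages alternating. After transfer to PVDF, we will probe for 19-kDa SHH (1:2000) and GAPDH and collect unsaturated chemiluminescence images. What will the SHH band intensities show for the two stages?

Each lane receives one entire bud, so the obvious expectation is that the 19-kDa SHH band will be about twice as intense at 38 somites as at 30. The extraction volume and treatment are identical, and the images are unsaturated, so the signal should roughly follow the amount of SHH loaded.

The older buds are also larger, however, and their lanes will contain more of every other abundant protein. Could that extra material hinder SHH transfer or compete with it for the membrane? For this to hide a twofold difference, the older lanes would have to lose about half their SHH signal relative to the younger ones. That would take substantial overloading, or enough protein migrating near 19 kDa to crowd the PVDF at that position.

The amounts make this unlikely. As a rough estimate, a bud at these stages supplies a few micrograms to a few tens of micrograms of protein, which is an ordinary load for a gel lane. Electrophoresis spreads it along the lane, leaving perhaps a microgram or less alongside SHH. PVDF binds roughly 100–200 µg per square centimetre, or several micrograms over the area of one band. A 19-kDa protein also resolves well on a 12.5% gel and transfers readily. Any effect of total load should be small beside a doubling, and alternating the stages keeps uneven transfer across the blot from favouring either group.

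The straightforward prediction therefore holds. The blot should show alternating weaker and stronger SHH bands, with the six 38-somite buds averaging about twice the background-corrected intensity of the six 30-somite buds, and some scatter within each stage. GAPDH will also be stronger in the older lanes because they contain more tissue. Dividing by it would shrink or even reverse the difference, so the unnormalised SHH intensity is the measure that shows the doubling per bud.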